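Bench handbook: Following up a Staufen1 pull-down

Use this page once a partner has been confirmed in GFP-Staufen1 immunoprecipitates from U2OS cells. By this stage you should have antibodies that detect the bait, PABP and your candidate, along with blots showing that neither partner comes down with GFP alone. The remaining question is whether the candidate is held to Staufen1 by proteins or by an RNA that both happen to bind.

A single digest in lysis buffer can mislead you. Compact mRNA-protein particles may survive even 100 µg/mL RNase A at 150 mM NaCl, making an RNA-bridged partner look independent of RNA. Digest at higher salt as well.

1. Lyse in 20 mM Tris pH 7.4, 150 mM NaCl and 1% Triton X-100 with protease inhibitors. Pre-clear to reduce background.
2. Dispense six 900 µL portions. Add 3, 63 or 93 µL of 5 M NaCl to two tubes each, giving 150, 450 and 600 mM at a final 1 mL. Do this before digestion, because salt appears to loosen the particles and let the enzyme in.
3. Add RNase A to a final 100 µg/mL in one tube of each pair and enzyme buffer to its twin, then bring both to 1 mL with salt-free buffer. The twin reveals what salt does unaided.
4. Incubate everything for 30 minutes at 25 °C. These conditions are unvalidated and salt changes enzyme activity, so measure the remaining RNA and adjust them.
5. Immunoprecipitate, wash all tubes the same way, and blot for bait and partners. The bait signal corrects for uneven recovery.
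6. For each salt, calculate retention = (partner/bait with RNase) ÷ (partner/bait without RNase). Use about four independent lysates to gauge variation.
7. Read the whole series, giving most weight to the highest salt at which the undigested twin retains the partner. Release everywhere indicates an accessible RNA bridge, and release only at high salt indicates a protected one. If salt alone removes the partner, try an intermediate concentration.
8. Treat persistence throughout as support for a protein-mediated association, especially if another partner leaves in that tube. It does not prove direct binding. Retest persistent PABP with RNase I, because RNase A cuts poly(A) poorly.

Neither the frequency of protection nor a universal salt threshold is known. Partners already released at 150 mM need no series.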